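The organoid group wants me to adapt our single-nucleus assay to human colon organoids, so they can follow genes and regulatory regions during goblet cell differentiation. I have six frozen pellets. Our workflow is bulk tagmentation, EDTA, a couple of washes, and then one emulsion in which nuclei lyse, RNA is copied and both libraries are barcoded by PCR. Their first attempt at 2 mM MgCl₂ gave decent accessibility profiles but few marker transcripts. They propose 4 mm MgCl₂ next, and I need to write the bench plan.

More magnesium should help the markers, but I expect it to pull down the ATAC fraction of reads in peaks (FRiP). I can't assume that chelating and washing got rid of Tn5 or unused adapters. The enzyme probably wakes up and attacks newly released DNA, while the adapters prime unwanted products. The essential change is to have something waiting for each when the nuclei lyse.

1. I'll make the master mix to give 4 mM MgCl₂, 1 µM decoy and 0.5 µM blocker in the droplet. The decoy is duplex DNA that soaks up Tn5 and cannot be amplified by our primers. The blocker pairs with the Tn5 adapter and has a 3′ block to prevent extension.
2. My background will be 25 mM Tris pH 8.3, 30 mM NaCl, 0.2% IGEPAL CA-630, 8 mM DTT, 1.75% PEG8000, 1 M betaine, 0.5 mM dNTPs, 3.5 mM extra dCTP and 1 µM template-switching oligonucleotide, plus enzymes, primers and RNase inhibitor. Changing nucleotides means retitrating magnesium, which they bind.
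3. One pellet will supply five arms: 2 mM, 4 mM without additives, and 4 mM with decoy only, blocker only or the pair.
4. After encapsulation, I'll reverse-transcribe for 90 minutes at 42°C and fill the Tn5 gaps before any denaturation.
5. I'll identify cross-modality reads by the constant sequence after the barcode, count them and discard them. Around half a percent is attainable, and fewer than 0.1% of ATAC fragments should span splice junctions. Neither check rules out genomic background.
6. At matched depth, I'll compare FRiP and RNA UMIs per nucleus. Success means nearly the low-magnesium FRiP with the full high-magnesium RNA yield.

Either additive may be enough, and synergy is unproven, but the pair is my default. Support comes from mouse cells and tissues, with little direct evidence for the mechanism. If our Tn5 load or primers differ, I'll retitrate and make sure the blocker leaves barcoding intact.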